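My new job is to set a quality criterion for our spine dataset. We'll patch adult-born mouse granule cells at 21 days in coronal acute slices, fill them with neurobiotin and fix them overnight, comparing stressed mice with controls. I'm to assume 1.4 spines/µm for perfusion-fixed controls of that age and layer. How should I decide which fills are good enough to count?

The benchmark describes cells fixed where they sit, while ours will be cut out and entered alive. That gives them time to react, and a reaction can pass for a resting property. I remember that merely bringing a pipette onto a cultured neuron sends out a calcium wave, leaving some neighbours more excitable for minutes.

Our slicing or filling may likewise disturb young spines, perhaps making them retract. If I demanded counts near 1.4, I'd discard good fills and keep unusually spiny cells, possibly erasing an effect of stress.

I couldn't have reasoned out the direction, given that sliced CA1 gains spines. It is a particular finding, on slim evidence, that young granule cells can read about 45% low even when intensely labelled. So I'll expect controls near 1.4 × 0.56, or 0.8 spines/µm, allowing a factor of at least 0.4 to 0.75 until a pilot supplies our own. I'll accept fills on brightness, judged alike in both groups, and never on density. With time since slicing, filling duration and fixation held constant, I'll report the stressed-to-control ratio, which should survive a roughly proportional loss better than the absolute counts.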